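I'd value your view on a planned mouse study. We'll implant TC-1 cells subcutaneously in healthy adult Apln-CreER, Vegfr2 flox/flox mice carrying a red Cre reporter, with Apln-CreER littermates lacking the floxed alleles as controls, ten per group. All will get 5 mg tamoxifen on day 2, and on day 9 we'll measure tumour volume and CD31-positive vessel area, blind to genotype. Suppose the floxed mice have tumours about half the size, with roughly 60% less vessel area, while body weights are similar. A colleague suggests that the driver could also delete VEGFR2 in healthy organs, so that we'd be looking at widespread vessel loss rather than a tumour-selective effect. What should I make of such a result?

Your colleague's concern turns on where CreER is present during the few days that tamoxifen is active. Apln is strongly expressed in sprouting tumour endothelium and is low in most quiescent adult vessels. There are exceptions, including some lung capillary cells, so a little deletion elsewhere is likely. Widespread vessel loss, however, would require extensive deletion of both alleles in beds that also need VEGFR2 for survival. Most mature vessels tolerate a week of reduced signalling, and even the sensitive fenestrated beds, such as thyroid and intestinal villi, would first need substantial recombination. Damage sufficient to halve tumour growth indirectly would probably also reduce body weight, although steady weights cannot exclude subtle local losses.

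The treatment has other effects to consider. Tamoxifen at this dose can affect angiogenesis, its oil vehicle can cause inflammation, and activated CreER can stress endothelial cells. Both groups receive all three, so these should not create the difference. Likewise, both carry any disruption of Apln caused by the driver. Just match the sexes, because Apln is X-linked and heterozygous females express the driver mosaically.

I would take the result as good evidence that VEGFR2 in Apln-expressing host endothelium supports TC-1 vascularisation and early growth. A local failure of angiogenesis is much the likeliest explanation for 60% less vessel area and half the volume, and widespread vessel loss is unlikely. To claim explicitly that healthy organs are spared, collect lung, heart, kidney, intestine and thyroid from the same mice and compare CD31 area between genotypes, along with red labelling. Include the reporter in the controls, since deleted cells may disappear from floxed mice, and stain for VEGFR2 because red fluorescence does not prove loss of both alleles. I expect strong labelling in control tumours, limited labelling in most organs and largely preserved normal vessel density.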